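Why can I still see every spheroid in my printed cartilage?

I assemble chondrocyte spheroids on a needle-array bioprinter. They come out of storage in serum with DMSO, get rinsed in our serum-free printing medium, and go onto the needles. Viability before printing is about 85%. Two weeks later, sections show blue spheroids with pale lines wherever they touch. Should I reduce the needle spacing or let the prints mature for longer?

Best answer: Look at your rinse first. Suddenly losing protein can kill a thawed spheroid's outer cells, probably because oncotic pressure drops. That thin layer barely affects total viability, but it becomes a matrix-poor joint that waiting is unlikely to repair. Thaw another batch, clearing the DMSO with 10 mL of warm medium containing 90% serum per 1 mL vial. Give it five minutes in 50% serum and five in 10%, then rinse in printing medium. The evidence is limited, so compare both rinses by confocal live/dead imaging before printing.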